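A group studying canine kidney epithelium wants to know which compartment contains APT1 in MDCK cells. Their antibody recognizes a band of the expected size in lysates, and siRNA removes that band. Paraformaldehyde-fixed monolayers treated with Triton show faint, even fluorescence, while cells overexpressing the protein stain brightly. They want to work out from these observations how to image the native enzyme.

Denature the fixed cells instead of simply permeabilizing them. Use 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes, then hold them submerged at 95°C for 5 minutes. Cool, wash out the SDS, block overnight and stain.

The reasoning starts from a rough relationship:

Fluorescence ≈ background + constant × protein abundance × fraction of epitopes accessible.

Blotting unfolds proteins, making that fraction large. Triton opens membranes but can leave it tiny. Overexpression compensates through abundance, so bright transfected cells do not establish sensitivity. At native abundance, accessibility is the term to raise.

Location is a separate matter. Attaching a fluorescent protein appears to shift APT1 toward the Golgi and plasma membrane, so tuning conditions toward that picture would mislead. Human cells suggest a mainly mitochondrial answer, which TOM20 co-staining can test.

Masking remains an inference, and labs differ in their results. Check it in these dog cells by lowering abundance with siRNA under both preparations. Real signal should fall toward background.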